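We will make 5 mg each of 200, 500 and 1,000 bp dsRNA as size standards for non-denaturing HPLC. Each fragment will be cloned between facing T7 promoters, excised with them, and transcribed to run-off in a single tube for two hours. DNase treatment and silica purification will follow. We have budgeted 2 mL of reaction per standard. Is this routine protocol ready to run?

Review: Each template here carries two streams of enzymes moving against each other. Processes that compete for one path in opposite directions tend to complete fewer passes, and such interference is probably why facing T7 promoters perform poorly in vitro. Your 2 mL reactions are likely to fall well short of 5 mg. Separately, run-off products tend to include apparent multimers, whose late peaks would be confusing in a size standard.

Please redesign before ordering reagents. Outward-facing promoters with one target copy apiece raise yield about three- to sevenfold across this size range. Place them roughly 225 bp apart, between direct repeats of the fragment, and confirm that both repeats survive cloning. Add three tandem terminators beyond each repeat, and linearize in the backbone so that these stay attached.

After transcription, use RNase T1 along with the DNase. The terminators reduce apparent multimers only when their variable tails are trimmed off. Inspect a pilot of each standard by HPLC, watching for shorter duplexes from the longest target, and set the reaction volumes from the full-length yields.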